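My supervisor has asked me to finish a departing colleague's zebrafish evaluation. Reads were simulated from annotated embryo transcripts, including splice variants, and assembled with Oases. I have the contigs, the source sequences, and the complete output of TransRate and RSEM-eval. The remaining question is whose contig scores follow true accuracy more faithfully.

Both scorers divide multimapping reads probabilistically, so a contig lying within a better one can end up with none. It then scores at the floor however correct its bases are. My accuracy measure won't see that redundancy, which means a pooled correlation would blend two different questions.

I'll pair contigs with transcripts by reciprocal best alignment and tally the unmatched separately. Accuracy will be F = 2PR/(P + R), with P and R the correct bases over contig length and transcript length respectively. Scatterplots should reveal any floor. I'll mark TransRate's lowest value and impact scores no greater than zero, then check that the accurate marked contigs really are nested and nearly readless.

The essential step is getting Spearman coefficients for all matched contigs and again for those neither tool marked. I'll tabulate both sets with my rules, counts and paired bootstrap intervals on the differences. I can't show just the trimmed set, because the scores themselves chose it. If the lead changes hands, I'll report that dependence. Either way, one assembler won't establish a generally better tool.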